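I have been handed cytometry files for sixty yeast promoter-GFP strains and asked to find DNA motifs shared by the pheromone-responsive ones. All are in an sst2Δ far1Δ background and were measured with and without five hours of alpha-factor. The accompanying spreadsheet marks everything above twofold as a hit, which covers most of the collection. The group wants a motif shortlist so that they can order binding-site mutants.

My motifs will only be as good as that hit list. Pheromone can brighten these cells three- to fourfold with any promoter, despite far1Δ, so a twofold cutoff could admit unregulated promoters. Requiring dose or Ste12 dependence would not help, because the general boost shares both.

I will subtract treatment-matched autofluorescence, divide by linear side scatter, and recompute treated over untreated. I also need matched PGK1 and TDH3 reporters run alongside, and they must normalize to about one. Promoters clearly above them will get an mRNA check before entering my motif search.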